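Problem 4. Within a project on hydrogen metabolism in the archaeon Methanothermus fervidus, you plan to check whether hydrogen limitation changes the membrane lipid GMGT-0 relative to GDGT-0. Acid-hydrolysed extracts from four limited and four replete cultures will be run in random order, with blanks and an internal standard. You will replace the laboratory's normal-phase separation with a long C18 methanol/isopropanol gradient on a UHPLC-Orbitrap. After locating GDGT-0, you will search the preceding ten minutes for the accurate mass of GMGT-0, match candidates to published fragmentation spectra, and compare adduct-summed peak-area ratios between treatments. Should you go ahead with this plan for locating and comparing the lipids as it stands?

The plan requires GMGT-0 to fall within the search window, be distinguishable from other lipids, and give a ratio comparable between treatments.

Consider retention first. GMGT-0 differs from GDGT-0 by a covalent bridge between its two biphytanyl chains. It elutes later in normal phase, but that order need not carry over to C18, where the bridged lipid is expected earlier. This expectation rests partly on recalled chromatographic behaviour, and the exact offset depends on the gradient. Ten minutes is nevertheless a generous window. Moreover, M. fervidus is an established producer, so a miss would be conspicuous, and full-scan data would retain the peak wherever it eluted.

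Next comes identity. The bridge removes two hydrogens, giving a protonated ion near m/z 1300.31, against 1302.32 for GDGT-0. GDGT-1, with one cyclopentane ring, has exactly the same formula, so accurate mass alone is insufficient. The planned fragmentation comparison resolves this: ordinary GDGTs can lose one biphytanyl chain to give ions around m/z 740, whereas the bridge suppresses that loss. Heavy isotopologues of GDGT-0 cannot imitate the lighter GMGT-0, and any in-source product of GDGT-0 would coelute with its parent.

Finally, consider quantification. The two lipids may ionize with different efficiencies, but a stable response factor cancels when their ratio is compared between treatments. Summing adducts limits the effect of shifts among protonated, ammoniated and sodiated ions. Acid hydrolysis pools the headgroup classes into core lipids while preserving the ethers and the carbon bridge. Random order keeps drift from tracking treatment, blanks reveal carryover, and four cultures per condition provide an estimate of biological variation.

There is little risk of misidentifying GMGT-0 or generating a spurious treatment difference by this method. The plan should go ahead as it stands.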